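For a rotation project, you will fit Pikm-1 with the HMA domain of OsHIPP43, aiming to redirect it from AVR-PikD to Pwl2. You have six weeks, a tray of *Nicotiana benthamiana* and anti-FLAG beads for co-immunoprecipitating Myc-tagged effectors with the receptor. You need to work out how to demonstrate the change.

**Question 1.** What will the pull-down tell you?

**Answer.** Bands arise when effectors associate with any part of the bait, directly or indirectly. Expect both effectors, although AVR-PikD neither activates this chimera nor detectably binds its purified new domain.

**Question 2.** Which extra bait belongs in your first experiment?

**Answer.** Include Pikm-1 without its integrated domain, at matched input. AVR-PikD comes down with that too, showing that the remainder suffices.

**Question 3.** What establishes the switch?

**Answer.** Score cell death with the helper Pikp-2 against a no-effector control. If Pwl2 activates the chimera, while AVR-PikD activates only the wild type, declare the specificity switched.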